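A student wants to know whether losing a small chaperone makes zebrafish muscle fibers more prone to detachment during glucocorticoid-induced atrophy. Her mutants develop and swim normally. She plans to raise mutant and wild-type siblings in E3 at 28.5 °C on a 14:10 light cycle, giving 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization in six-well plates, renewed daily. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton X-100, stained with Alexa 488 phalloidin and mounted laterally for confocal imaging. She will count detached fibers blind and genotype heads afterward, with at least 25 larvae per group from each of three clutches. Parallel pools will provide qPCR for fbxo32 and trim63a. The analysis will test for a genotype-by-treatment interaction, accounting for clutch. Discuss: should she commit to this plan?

Let us begin with what makes a fiber detach. Its attachment at the myoseptum fails when the force pulling on it exceeds its strength, so a count of detached fibers reflects both weakness and loading.

Simple fixation and phalloidin staining work well for severe dystrophic mutants, whose attachments tear during ordinary movement. These mutants develop and swim normally, which suggests that their attachments tolerate everyday forces. Larvae in undisturbed wells mostly make brief, gentle swimming movements, and nothing in the plan demands sustained, forceful contraction. Dexamethasone may thin the fibers and erode their safety margin without tearing them, and it could also change how much the larvae move. We could therefore count almost no detachments in all four groups despite a real vulnerability. The interaction test would then have little to work with, and induction of fbxo32 and trim63a would confirm only that the atrophy program had started.

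Other concerns carry less weight. Dexamethasone at 120 µM is a high dose, but it is within approximate aqueous solubility, renewed daily and checked by qPCR. Phalloidin penetrates older larvae less readily, but it is small, adequate Triton treatment usually suffices, and poor staining looks different from a retracted fiber. Tricaine limits contraction during fixation, reducing artificial tears. Feeding is a minor issue because the experiment ends around the time the yolk runs out, and all groups share that condition.

She should commit after one change, which is to add a standardized mechanical challenge at day six, before fixation, while keeping unchallenged larvae in every group. I would use brief electrical stimulation, since it depends less on willingness to swim than a viscous medium does, and set its strength in a pilot so that vehicle-treated wild types remain mostly intact. Dexamethasone alone might reveal some damage, but I am fairly confident that the unloaded design carries a substantial risk of a false negative, leaving us unable to distinguish sound attachments from weak ones that were never tested.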